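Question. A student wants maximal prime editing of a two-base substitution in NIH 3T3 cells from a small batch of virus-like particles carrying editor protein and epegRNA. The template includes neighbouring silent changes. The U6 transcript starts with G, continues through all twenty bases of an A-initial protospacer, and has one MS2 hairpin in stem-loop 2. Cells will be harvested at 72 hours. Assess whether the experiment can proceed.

Model answer. Mismatch repair often erases prime edits, but the neighbouring silent changes already address it.

Less conspicuous is a habit borrowed from expression systems, now applied to a fixed, short-lived dose. A tweak that aids synthesis may slightly impair function, and without ongoing synthesis in the recipient there is nothing to offset the impairment.

The habit here is placing G before a complete protospacer. The resulting overhang probably loosens the association between Cas9 and a guide that is already in short supply. Each particle would then deliver less working editor, and the student could exhaust the batch and conclude that it was simply too dilute.

The spacer needs changing first. A 21st nucleotide of this kind can leave only a third to a fifth of the attainable editing at some targets. The student should use the native 20-mer, and ideally also a 20-mer whose A is replaced by G, inspecting each final construct for a stray vector-derived G. Because the benefit depends on sequence, both should be produced and concentrated alongside the original. Replicated titrations at equal particle doses, scored as correct indel-free reads over all aligned reads below saturation, should decide which to use.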